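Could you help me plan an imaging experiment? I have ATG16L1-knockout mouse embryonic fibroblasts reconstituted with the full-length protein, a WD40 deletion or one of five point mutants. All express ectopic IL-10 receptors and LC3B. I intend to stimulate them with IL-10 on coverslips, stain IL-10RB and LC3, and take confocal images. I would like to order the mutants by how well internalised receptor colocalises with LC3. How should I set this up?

Pretreat all seven lines with bafilomycin A1 before you add IL-10. With cytokine alone, internalised IL-10RB barely overlaps with LC3 in these fibroblasts, so you would be ordering values that all sit near the floor. After pretreatment, the full-length line shows substantial overlap and the deletion shows less. The drug probably prolongs brief encounters, although it could instead trap both proteins in stalled compartments. Call your measurement "overlap under bafilomycin" in either case.

1. Begin with the full-length and deletion lines, because the best dose and timing have not been worked out. Try 75–100 nM bafilomycin for one to two hours, then 50 ng/ml IL-10 for 30 minutes, leaving the drug in.

2. Prepare parallel coverslips that get bafilomycin and no cytokine.

3. Fix and stain. For your ectopic LC3B, one option is 100% methanol at −20°C for five minutes before the antibodies. Keep the imaging settings the same throughout.

4. For each cell, divide the number of LC3-positive receptor vesicles by the number of all receptor vesicles, and report that total too. The deletion line has fewer early receptor vesicles with or without drug, so lower overlap does not necessarily indicate an LC3-specific defect.

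5. Shift one channel and repeat the scoring to see how much overlap arises by chance.

6. Compare the number of LC3-positive receptor vesicles per cell with and without cytokine. If the drug alone produces just as many, do not describe the overlap as induced by IL-10.

7. Look at whether the two control lines separate. If they do not, adjust the dose or timing and repeat. If they do, run the five mutants beside them under those conditions and calculate (variant − deletion)/(full-length − deletion). A value of one matches full-length and zero matches the deletion, so order your mutants on that scale.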